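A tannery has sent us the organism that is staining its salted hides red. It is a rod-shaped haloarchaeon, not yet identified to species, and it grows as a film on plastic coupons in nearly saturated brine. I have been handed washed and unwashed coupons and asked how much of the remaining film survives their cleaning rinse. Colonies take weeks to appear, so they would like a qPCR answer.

DNA outlasts the cell, so I need propidium monoazide (PMA) to block amplification from cells with broken membranes. Adding it straight to brine would make the rinse look worse than it is, because salt weakens the dye and the protein S-layer seems to obstruct it. Plain dilution could burst the survivors.

For *Halobacterium*, the solution is sucrose-supported brine, EDTA to take apart the S-layer, and a long amplicon. I need both of the last two. Dead-cell suppression should exceed ten cycles with both, but would be around six without EDTA or three with a 100 bp target.

Here is my plan.

1. I will scrape off the film, pellet it and resuspend it gently in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose, going no lower in salt.
2. I will add EDTA to the biofilm dose of 20 mM, wait 10 minutes and look for spheres in the live control, adding more if rods remain.
3. I will halve the suspension, give one half 100 µM PMA, and keep both dark for 10 minutes with occasional shaking.
4. Both halves will get 40 minutes of 470 nm light from 0.5 cm, rocking on ice in a foil-lined box.
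5. I will vortex 5 µl in 45 µl water for a minute, then amplify about 580 bp from 1 µl per 10 µl reaction.

Taking ΔCt as Ct with dye minus Ct without, the intact fraction is about 2^−(sample ΔCt − live ΔCt), provided amplification is efficient.

The recipe rests on one strain, and a rigid-walled isolate might never round up. Before trusting it here, I want live cells near zero, heated cells (70°C, 10 minutes) at ten or more, and sensible results from known mixtures. Plates and live/dead staining from before the buffer change will help reveal whether I am damaging stressed survivors. Dead cells with unbroken membranes will still score as living.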